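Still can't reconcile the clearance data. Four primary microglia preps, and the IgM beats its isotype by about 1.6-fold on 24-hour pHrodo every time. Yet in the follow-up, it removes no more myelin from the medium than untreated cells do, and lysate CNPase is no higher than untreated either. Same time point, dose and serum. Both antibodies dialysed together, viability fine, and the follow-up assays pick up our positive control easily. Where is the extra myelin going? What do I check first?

My best bet is that there is no extra myelin, and your isotype is lowering the baseline. Control IgM can suppress 24-hour myelin uptake, and a drop of about 40% would make an inactive antibody look 1.6-fold better. That would fit both follow-up assays, which use untreated cells as their baseline.

So first, run IgM, isotype and vehicle on one pHrodo plate, all with myelin, and calculate the ratios within each prep. Judge increased uptake against vehicle and specificity against the isotype. If the IgM matches vehicle and the isotype sits lower, suppression explains the gap. It may not happen with every control product, so try a second nonbinding IgM.

If the IgM beats both, remember that pHrodo reports acidity as well as uptake, so the same load in more acidic compartments looks brighter. Faster digestion could explain the flat CNPase, but not the unchanged removal from the medium. Run all three conditions through these checks:

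- Clamp the pH at 24 hours with nigericin and monensin in high-potassium buffer at about pH 5. If the gap collapses, it was acidification.
- Compare total signal per well and cell counts. Changes in spreading or clustering can inflate thresholded area without changing uptake.
- Feed myelin carrying both pHrodo and a pH-insensitive dye for one to two hours, wash, and read at 0, 4 and 24 hours. The stable dye at time zero estimates uptake, and the ratio tracks acidification.

If the gap survives, check with a myelin dilution series that your depletion assay resolves an effect this small. Eating 8% rather than 5% of the input barely changes what remains, even if a strong positive control shows clearly. In that case, feed less myelin.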